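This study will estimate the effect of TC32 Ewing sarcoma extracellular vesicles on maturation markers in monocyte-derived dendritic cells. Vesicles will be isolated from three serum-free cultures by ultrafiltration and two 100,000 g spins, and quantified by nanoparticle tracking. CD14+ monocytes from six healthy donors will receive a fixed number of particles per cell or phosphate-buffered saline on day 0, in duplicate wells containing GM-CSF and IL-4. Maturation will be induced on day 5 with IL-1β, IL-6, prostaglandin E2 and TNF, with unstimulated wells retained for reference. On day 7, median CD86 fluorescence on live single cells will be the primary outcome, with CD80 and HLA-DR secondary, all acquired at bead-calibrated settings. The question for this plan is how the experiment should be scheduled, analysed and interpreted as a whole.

Vesicle composition varies between isolations, but a quirk of one preparation could only pass unnoticed if it were tested alone, and three are available. Each will be kept separate and tested on every donor, with that donor's controls cultured and acquired alongside. Duplicates will be averaged, and unstimulated wells will confirm maturation. Log CD86 ratios of vesicle to saline wells will be shown by preparation, then averaged within donor to give six paired values and a 95% confidence interval. CD80 and HLA-DR will provide supporting evidence. A shift shared across donors and preparations will be read as a reproducible effect of TC32 vesicle preparations, with lower CD86 indicating impaired phenotypic maturation.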